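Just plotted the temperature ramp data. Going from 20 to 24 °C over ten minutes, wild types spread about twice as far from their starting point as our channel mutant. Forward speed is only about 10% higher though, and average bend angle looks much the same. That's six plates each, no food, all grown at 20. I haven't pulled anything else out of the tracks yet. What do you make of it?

My best bet is that the mutants reverse or turn more often, which would limit their spread while barely changing forward speed or average bend angle. For a random walk, doubling the distance takes about four times the diffusivity, and 10% more speed supplies only about 1.2 times.

I'd check these in order, using the tracks you have:

1. Count reversals and omega turns per minute, and measure forward run duration. Runs roughly a third as long in the mutant would explain the gap.
2. Measure the fraction of time spent paused or backing up, since forward speed leaves both out.
3. Look for curved or looping runs, because a slight bending bias can keep a worm circling near its start. Average bend angle can miss stronger turning if undulation weakens too. If runs are curvier and you have midlines, split forward postures into undulation (rebuilt from the first two principal components of wild-type body angles) and turning (the remainder), and compare the summed absolute angles of each.

Overlaying the tracks from a common origin, coloured by forward, reverse and paused states, will probably show you which it is. Compare equal track durations and use plates as replicates.

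I wouldn't call it a temperature phenotype yet. Worms normally turn less and disperse more over their first 15 minutes or so off food, and the mutant might just be slow to make that switch. Plot turning minute by minute, then run both strains at a constant 20 °C alongside the ramp, matching time off food. If the gap persists, it's a baseline locomotion or search difference, whereas a gap that needs the ramp points to the temperature response.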